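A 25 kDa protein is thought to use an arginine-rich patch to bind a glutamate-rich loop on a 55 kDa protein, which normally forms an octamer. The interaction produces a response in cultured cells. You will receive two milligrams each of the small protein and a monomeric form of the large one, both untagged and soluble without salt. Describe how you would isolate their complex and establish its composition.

Model answer. Isolation demands that an attachment, normally reinforced by its neighbours, persist alone during processing. Preparative steps take their heaviest toll on the least stable components, which then seem never to have been there. Microscopists meet this pattern when clearing rice leaves: some fluorescent proteins fade while others persist, possibly owing to poor fixation, and labelled cells go uncounted.

Size exclusion suits these masses, but the charged contact is vulnerable. Dissolved ions weaken it while the column draws the partners apart, so a conventional run could wrongly suggest that no complex exists.

I would begin almost without salt, rather than at 50 mM. Complexes active in medium can survive 5 mM NaCl yet mostly dissociate at 10 mM, a threshold known for only one pair. I would dialyse into 20 mM HEPES, 5 mM NaCl, pH 7.2, incubate with a twofold molar excess of the small protein for five minutes on ice, check for precipitation and run in the same buffer. Losing unbound basic protein to the resin is acceptable, so my evidence would be co-elution on SDS-PAGE relative to each protein alone. Finally, native mass spectrometry near 5 mM ammonium acetate should show whether the complex exists without resin and give its stoichiometry.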